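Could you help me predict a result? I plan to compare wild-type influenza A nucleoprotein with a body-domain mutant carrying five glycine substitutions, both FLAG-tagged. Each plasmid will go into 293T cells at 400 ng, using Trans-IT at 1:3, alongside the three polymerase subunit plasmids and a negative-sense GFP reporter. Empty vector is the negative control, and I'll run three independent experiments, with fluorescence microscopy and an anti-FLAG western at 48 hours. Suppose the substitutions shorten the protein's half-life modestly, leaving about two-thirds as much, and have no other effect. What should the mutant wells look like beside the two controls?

I'll start with the DNA. Both nucleoprotein plasmids enter at the same dose, so a similar share of cells should receive all five components. Cells missing one stay dark in either condition. Transcription and translation are unchanged by assumption, leaving faster degradation as the only extra loss.

The surviving nucleoprotein enters the nucleus, where it can coat reporter RNA, bind cellular RNA or remain in an unassembled pool. Only the portion on reporter templates supports the polymerase, whereas the western counts all of these pools, provided lysis recovers the nuclei. Any handicap from FLAG is shared by both proteins.

My main concern is whether losing a third of the supply could starve template assembly and mimic a functional defect. Coating is cooperative and replication amplifies templates, so the response could be steeper than proportional if nucleoprotein were scarce. But 400 ng in 293T cells generally gives abundant expression, and the difference in plasmid uptake between individual cells far exceeds this 1.5-fold change. Marginal cells might drop below visibility, but darkening the well would require most cells to sit just above a sharp threshold, which is unlikely.

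From there, coated templates yield mRNA and then GFP. Some message decays and some GFP has yet to mature, equally in both conditions. The GFP is stable and stays inside the cells, accumulating over 48 hours, so microscopy will tend to make modest differences hard to see.

I therefore expect the mutant wells to be clearly green, with about as many positive cells as wild type and similar or somewhat lower brightness. Wells with empty vector replacing nucleoprotein should be essentially dark. The western should show a mutant band at nearly the same position and about two-thirds the intensity, with none for empty vector. A nearly dark mutant well would need an explanation beyond this modest instability.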